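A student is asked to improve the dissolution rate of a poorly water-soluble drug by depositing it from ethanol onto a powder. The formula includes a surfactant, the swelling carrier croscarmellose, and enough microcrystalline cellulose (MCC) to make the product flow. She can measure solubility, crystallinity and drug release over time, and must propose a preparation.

**Which mixing order should she try first?**
She should load the croscarmellose alone, dry it, then add MCC. If drying with MCC suppresses release, this may yield around twofold more early dissolution where additional surfactant fails.

**Would high solubility and low crystallinity prove success?**
They would not, since a slowly releasing powder can have both.

**How should she confirm her choice?**
She should measure release alongside a dry blend and the same formula dried with MCC, using matching granule fractions. Reports conflict, and drying with MCC can either beat or trail dry blending.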